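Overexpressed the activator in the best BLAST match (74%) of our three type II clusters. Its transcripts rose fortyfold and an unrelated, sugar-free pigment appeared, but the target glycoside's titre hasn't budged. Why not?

You have most likely activated a different compound's cluster. The new pigment suggests the activator works, and 74% identity is unremarkable among type II PKS genes.

1. Check the other two clusters in antiSMASH for glycosyltransferase and deoxysugar genes. A weaker BLAST match with these and a complete minimal PKS is your first candidate for the whole glycoside, backbone included. This clue does not always hold, so test it.
2. Confirm that this candidate is transcribed during production, then knock out its ketosynthase. Losing the glycoside, and restoring it by complementation, settles the assignment.
3. Overexpress that cluster's own activator in your existing vector, alongside an empty vector control.

If only your original cluster has sugar genes, check that their transcripts rose too. Limited sugar supply could divert extra polyketide into a shunt pigment, in which case overexpress the sugar genes and glycosyltransferase together.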